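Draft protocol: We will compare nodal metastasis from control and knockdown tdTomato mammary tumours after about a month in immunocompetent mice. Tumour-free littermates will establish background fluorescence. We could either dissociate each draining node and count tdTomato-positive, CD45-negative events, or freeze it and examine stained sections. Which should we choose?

Comments: Autofluorescence is the obvious concern, but your littermates cover that. They cannot show whether real reporter is still in the cell that made it. Given time, a stable protein can move and make its recipients look like sources. In plant roots, escaped fluorescent protein enters neighbouring cells, and its position within them gives it away.

Here the recipients are follicular dendritic cells, which accumulate tumour-derived tdTomato whether or not metastasis occurs. Being CD45-negative, they pass your gate and could mask a knockdown effect. Choose sections, which preserve the pattern.

1. Harvest both groups at the same primary tumour size.
2. Stain at least three separated levels for CD21/35 to reveal these cells and IgD to outline follicles.
3. Disregard signal on CD21/35-bright networks and specks in macrophages.
4. Score intact, nucleated, reporter-filled cells on coded slides.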